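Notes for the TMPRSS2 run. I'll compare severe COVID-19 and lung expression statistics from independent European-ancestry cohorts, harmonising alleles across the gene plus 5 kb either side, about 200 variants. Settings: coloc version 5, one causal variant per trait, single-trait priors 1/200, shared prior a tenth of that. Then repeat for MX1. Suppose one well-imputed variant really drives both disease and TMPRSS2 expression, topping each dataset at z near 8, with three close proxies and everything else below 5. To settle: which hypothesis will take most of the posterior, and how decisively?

Let's first see which hypotheses survive. A z near 8 gives a Bayes factor of very roughly 10¹² or more in each dataset, so no association and association with only one trait are effectively eliminated. Variants below 5 trail the lead by around eight orders of magnitude or more. We are left with four variants and a contest between H3, distinct causal variants, and H4, a shared one.

Could our priors decide that contest? The single-trait priors of 0.005 are much larger than the defaults, and with a shared prior of 0.0005 across 200 variants, they favour H3 by about ten to one before we see any data. But each shared configuration still gets 0.0005 divided by 0.005 squared, or 20 times, the weight of each distinct pair. H3 owes its head start to having nearly 40,000 pairs, and the data remove almost all of them.

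Now we take the awkward case, in which the proxies are indistinguishable from the lead. We have four shared configurations and twelve distinct pairs, all fitting equally well. The odds for H4 are 20 times 4/12, or about 6.7 to one, giving 87%. If the lead instead carries 70% of the support in each trait and each proxy 10%, the matching configurations hold 52% of the combined weight. The odds become about 22 to one, or 96%. Even with perfect proxies, we'd need a shared prior nearly seven times smaller to bring H3 level.

So H4 should take most of the posterior for TMPRSS2: roughly 0.87 with near-perfect proxies, and 0.95 or higher if the lead stands out modestly, with almost all the remainder on H3. These priors make the result less emphatic than the defaults would, but they don't change the winner. MX1 will depend on its own expression signal.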